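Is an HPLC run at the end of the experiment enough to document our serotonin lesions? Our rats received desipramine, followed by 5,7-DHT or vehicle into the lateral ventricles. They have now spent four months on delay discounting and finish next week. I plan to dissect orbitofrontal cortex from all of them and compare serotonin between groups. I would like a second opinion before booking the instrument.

Yes, book it. Terminal assays become misleading when 5,7-DHT is infused directly into cortex. That largely spares the raphe cell bodies, so orbitofrontal serotonin can return to sham levels by about three months, and verification needs its own early cohort. You infused into the ventricles, which damages the cell bodies too. Depletion by that route generally stays deep through long testing, often around 80% or more. Assay your behavioral rats as planned, compare their raw concentrations with those of the vehicle group, and include noradrenaline and dopamine to check selectivity.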